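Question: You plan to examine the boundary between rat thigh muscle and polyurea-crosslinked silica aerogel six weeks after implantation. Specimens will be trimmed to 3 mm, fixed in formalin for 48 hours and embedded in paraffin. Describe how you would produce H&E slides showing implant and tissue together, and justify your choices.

Model answer: Incomplete fixation is a common concern, but 48 hours is ample for specimens this thin.

The vulnerable stage comes when a mounted slice meets liquid, because a layer that begins intact may be loosened and be absent by the time it is examined. Thin carbon coatings can similarly be displaced by ionic liquids, so that wetting is measured on the exposed support. Here, losing the aerogel would leave a false cavity and could strip cells from the boundary.

This material withstands processing and sectioning, but readily detaches early in staining from poly-L-lysine, silane and Superfrost slides. I would mount 5 µm sections, with spares, on egg albumin-coated glass, which retains it through H&E and coverslipping. Since supporting evidence is sparse, I would confirm retention on a trial section and on unimplanted aerogel, viewing both before dewaxing and after coverslipping.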